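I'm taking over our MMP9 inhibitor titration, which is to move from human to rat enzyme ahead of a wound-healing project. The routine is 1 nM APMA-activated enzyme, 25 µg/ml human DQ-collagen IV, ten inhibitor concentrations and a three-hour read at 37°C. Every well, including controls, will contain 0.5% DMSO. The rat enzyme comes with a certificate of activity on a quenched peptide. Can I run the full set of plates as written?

Solvent passing for inhibition is the usual worry, but DMSO is matched across all wells, so it won't create a dose response.

What bothers me is that the enzyme changes species while the substrate comes along unexamined. Activity on one substrate doesn't promise activity on another, and neither does success with a related enzyme. An inhibitor assay needs a signal to suppress.

The certificate covers rat enzyme with peptide, and our experience covers human enzyme with collagen. Neither covers what I'm about to pipette. Mouse MMP9 gives me reason to hesitate: it cleaves peptide and gelatin, yet at 1 nM reportedly leaves human DQ-collagen IV undigested, where human MMP9 works well. With thin evidence and no known cause, I can only suspect the same of rat. If it holds, my percentages would be noise divided by noise, and I'd have wasted the compounds.

The plates can wait for a pilot, since even human and mouse MMP9 can't be swapped freely on this collagen. I'll run rat enzyme, human enzyme and a blank on the same lot for three hours, with both enzymes at 1 nM, and also on 25 µg/ml DQ-gelatin for 30 minutes. If rat clearly beats the blank on collagen, I'll proceed. If it rises only on gelatin while human cuts both, I'll titrate both species on gelatin, as I would for mouse.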